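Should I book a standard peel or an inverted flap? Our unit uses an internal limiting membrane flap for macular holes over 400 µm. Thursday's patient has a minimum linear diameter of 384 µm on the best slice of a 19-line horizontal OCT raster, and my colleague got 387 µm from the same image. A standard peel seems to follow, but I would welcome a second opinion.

This hole probably exceeds your threshold. Its diameter should be taken at the waist of its widest meridian, which usually runs in some direction other than horizontal. Rasters like yours read roughly 50 µm low, suggesting about 435 µm, and two readers of one image share that bias. The correction is uncertain for any single eye, so rescan before booking. Center about 24 radial sections on the hole, pick the widest, and measure its narrowest gap parallel to the pigment epithelium. That clarifies the size, although radial sizing has not been shown to predict surgical results better.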